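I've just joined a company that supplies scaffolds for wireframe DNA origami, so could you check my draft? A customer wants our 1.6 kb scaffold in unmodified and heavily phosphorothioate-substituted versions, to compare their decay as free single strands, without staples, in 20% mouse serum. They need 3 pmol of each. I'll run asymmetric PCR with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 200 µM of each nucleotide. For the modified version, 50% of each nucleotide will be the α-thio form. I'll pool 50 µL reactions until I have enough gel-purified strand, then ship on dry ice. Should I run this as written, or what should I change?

The quantity is modest, since 3 pmol of a 1.6 kb single strand is about 1.6 µg. Each reaction contains 1 pmol of limiting primer and 50 pmol of excess primer, with ample nucleotide, so pooling is a realistic way to cover purification losses. Taq accepts α-thio nucleotides, and retaining half of each as the ordinary form should support full-length extension. A lower modified yield simply means more reactions.

The two products should differ only in their backbones. They share template, primers and enzyme, and gel purification separates each from duplex, primers and most truncated strands. The modified batch may pass through more gel, but normal extraction and washing remove the salts and chelator that could otherwise inhibit serum nucleases. Any proofreading bias or preference for ordinary nucleotides affects the degree of substitution, so 50% describes the reaction mixture rather than a measured composition. Substitution should still extend throughout the strand.

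Both versions share an unmodified, primer-derived 5′ end. That could matter for a short oligonucleotide, but here it is roughly one percent of the length, and serum attack comes mainly from 3′ exonucleases and endonucleases. Enzymatic synthesis also gives only the Rp linkage, which some nucleases still cleave, and many ordinary linkages remain between the modified ones. Protection may therefore be partial. However, its extent is exactly what the customer intends to measure, and complete resistance has not been promised.

Reduced duplex stability from phosphorothioates could affect origami folding, but no staples are involved here. Both strands also tolerate frozen shipment well.

Run the draft as written, pooling until there are 3 pmol of each purified strand, and ship on dry ice. It is very likely to supply suitable material for the customer's serum comparison.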